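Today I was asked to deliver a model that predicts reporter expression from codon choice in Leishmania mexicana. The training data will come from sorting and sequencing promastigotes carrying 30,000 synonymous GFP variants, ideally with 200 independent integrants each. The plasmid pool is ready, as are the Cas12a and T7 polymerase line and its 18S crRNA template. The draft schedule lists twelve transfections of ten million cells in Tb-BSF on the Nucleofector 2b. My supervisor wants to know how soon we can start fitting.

Twelve routine Tb-BSF cuvettes would supply only two or three founders per variant, so my model would partly learn clonal noise. I need six million founders first. Adding Lonza's Basic Parasite Nucleofector kit to Cas12a cutting should raise efficiency roughly 20-fold, to about 1%. I'll plan six kit cuvettes, each holding 10⁸ cells in 100 µL of kit reagent plus 10 µg each of linearized donor and crRNA template in 20 µL, pulsed once on X-001. That rate isn't widely confirmed, so I'll verify it by limiting dilution before promising a date.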